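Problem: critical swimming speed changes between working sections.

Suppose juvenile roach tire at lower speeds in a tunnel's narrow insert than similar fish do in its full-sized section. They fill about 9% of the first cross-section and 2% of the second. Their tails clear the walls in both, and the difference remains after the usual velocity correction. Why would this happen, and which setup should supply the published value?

This pattern is established in 16 cm grass carp in square sections narrowed with inserts. Their critical speed is close to a quarter lower at 9% blockage than at 2%, even when the section is twice as wide as the tail's sweep. The Bell–Terhune correction closes only about a fifth of that gap. Your roach may be showing the same effect.

The cause is unsettled. Confinement might speed up water around the body and inhibit the tail. Alternatively, inserts might make the flow turbulent or uneven, an idea that has not been tested.

To choose a setup, work through these steps.

1. Measure maximum body depth and width, and estimate cross-section as π × depth × width / 4.
2. Divide by 0.02 to confirm the reference section's area, and give it straightened, even flow. It needs nearly five times the pump flow of a 9% section at equal speed. Some bias may remain even at this size.
3. If you need a compact section for routine work, try one below 5% blockage. Treat that as a cautious starting point that still needs checking.
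4. Make both sections six body lengths long, since short sections could lower both results. Calibrate each separately, and match temperature and protocol.
5. Randomly assign size-matched roach to the compact section or the reference. Do not substitute another tight section as the reference. Grass carp are slowed similarly at 9% and 15%, so agreement can conceal the loss.
6. Calculate the difference in corrected speed and its confidence interval. This reveals whether there is a gap, but does not identify its source.

Keep the compact section and correction for roach of this size if the interval rules out any gap that matters. Add fish if it is inconclusive. If the compact section is clearly slower, publish the value from the 2% section.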